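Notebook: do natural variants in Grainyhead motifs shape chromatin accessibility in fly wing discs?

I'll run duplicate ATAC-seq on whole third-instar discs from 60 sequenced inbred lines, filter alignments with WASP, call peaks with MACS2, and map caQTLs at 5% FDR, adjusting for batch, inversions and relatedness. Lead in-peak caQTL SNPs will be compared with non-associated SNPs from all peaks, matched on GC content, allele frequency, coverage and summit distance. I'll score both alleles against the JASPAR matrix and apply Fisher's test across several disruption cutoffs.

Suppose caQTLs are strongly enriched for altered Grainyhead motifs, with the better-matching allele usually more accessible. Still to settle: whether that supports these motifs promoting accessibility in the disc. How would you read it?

Let's ask what else could make a better Grainyhead match travel with more open chromatin. Mapping bias is the first candidate, because reference alleles align more easily and may also tend to be the better motif matches. WASP discards reads whose placement depends on the allele, which largely closes that route. Tn5 has sequence preferences too, but one base should mostly alter cutting nearby, and is unlikely to shift whole peaks consistently.

Next we should look at the background. Controls come from all peaks, so if caQTLs favor epithelial enhancers already rich in Grainyhead motifs, the enrichment could be inflated despite the matching. That would matter if enrichment were our only evidence. But living in a motif-rich peak doesn't determine which allele is more open. Bystander variants should split roughly evenly, whereas we see accessibility following motif strength. The same argument handles linkage: a lead SNP may tag a causal neighbor, but neighbors at many independent loci have little reason to line up with the motif score. Linkage is also short in flies, and we have adjusted for inversions and relatedness.

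Could whole discs mislead us? They contain myoblasts and tracheal cells alongside the epithelium, but these would mostly dilute an epithelial effect. Differences in composition or larval age would move many peaks together within a line, rather than making each follow its own local allele. Finally, a motif doesn't identify the protein bound or establish pioneer activity, but our claim concerns only the motifs and accessibility.

None of these risks is likely to explain both the enrichment and its direction, so we should go ahead as planned. We can be fairly confident in reading that outcome as support for Grainyhead motifs promoting accessibility in the wing disc, across these sites as a group.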